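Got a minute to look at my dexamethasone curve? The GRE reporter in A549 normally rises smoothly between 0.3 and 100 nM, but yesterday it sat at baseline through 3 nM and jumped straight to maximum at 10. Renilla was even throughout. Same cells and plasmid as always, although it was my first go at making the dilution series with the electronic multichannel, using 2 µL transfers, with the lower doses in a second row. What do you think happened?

My bet is that the transfer into the second row failed, leaving the low doses with essentially no dexamethasone. If that row starts at 3 nM, it fits especially well. A 2 µL transfer is easily lost to an air bubble, a loose tip or a droplet that never touches the liquid, and every later dilution inherits the miss.

If 10 nM is normally below maximum, the first row was probably too concentrated as well, for one of two reasons:

- Liquid on the outside of the tips or poor mixing carried too much forward. Change tips and mix at each step.
- The pipette was in reverse or multi-dispense mode, and its extra volume was purged into the wells. Use ordinary forward pipetting with mixing.

You can check in ten minutes by repeating the same program and layout with a concentrated dye, watching the row change in particular.

For the rerun, make half-log steps in a single row by carrying 50 µL into 108 µL of medium, mixing eight to ten times with about 100 µL. Put matching vehicle in the diluent, and run a hand-pipetted series alongside. If only the multichannel curve jumps, check tip fit and calibration. If both do, remake the dexamethasone stock and intermediate. With even Renilla and a full maximum, I wouldn't change the cells or transfection.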